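A half-hour recording of stimulated horse blood might suggest that its neutrophils give a feeble oxidative burst. In fact, the light signal is still climbing. For unknown reasons, possibly including protocol differences, it peaks near an hour, well after the times reported for several other mammals.

Selecting sugar-binding proteins on phage invites a similar mistake. Enrichment per round can be modest, perhaps through weak binding and slow growth, so the usual few rounds reveal no rare binders. Both procedures stop by convention before the signal has developed.

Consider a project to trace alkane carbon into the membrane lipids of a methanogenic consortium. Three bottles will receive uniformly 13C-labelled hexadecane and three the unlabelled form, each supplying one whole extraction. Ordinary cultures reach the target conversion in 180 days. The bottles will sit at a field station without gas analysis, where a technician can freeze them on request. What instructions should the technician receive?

The only available duration was learned under conditions that half the bottles will not share. If those bottles are slower, they will be stopped on the rise, like the horse recording. Their lipids will carry little label, and the consortium's uptake will be underestimated.

The few available observations show that methanogenic growth on fully labelled hexadecane can be one or two months late, far beyond what ordinary isotope effects suggest. The reason remains unknown.

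A light curve can be watched until it turns, but these bottles cannot, so the dates must bracket the uncertainty. Have controls frozen near days 162, 180 and 207, and labelled bottles near days 189, 252 and 306. These are planning estimates, with the first labelled date covering no delay. Measure residual hexadecane in each bottle, then compare lipids between bottles of similar conversion, whatever their ages.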